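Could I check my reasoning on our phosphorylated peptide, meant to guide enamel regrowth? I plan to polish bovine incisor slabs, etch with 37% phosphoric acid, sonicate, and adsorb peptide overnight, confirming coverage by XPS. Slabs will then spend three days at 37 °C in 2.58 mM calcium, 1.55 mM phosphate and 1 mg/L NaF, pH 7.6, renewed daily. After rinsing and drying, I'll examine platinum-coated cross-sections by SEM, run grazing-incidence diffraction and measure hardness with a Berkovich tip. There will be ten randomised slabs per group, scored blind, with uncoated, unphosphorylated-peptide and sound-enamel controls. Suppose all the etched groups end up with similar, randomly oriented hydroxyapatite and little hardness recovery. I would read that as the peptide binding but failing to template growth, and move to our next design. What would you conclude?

Your reading depends on the slabs differing in their coating at the place and time that mineral forms. Several possible objections seem minor. Enamel's own phosphorus would confuse XPS, but nitrogen measured against the uncoated control can establish coverage. Sonication comes before adsorption, so it cannot strip the peptide. Fluoride encourages apatite growth in every group, but that alone would tend to extend existing enamel crystals in their original orientation. Some peptide could desorb with daily renewal, although poor retention would itself count against this design.

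The solution worries me more. At those concentrations, pH 7.6 and 37 °C, it is strongly supersaturated with respect to apatite, and you list no background salt or nucleation inhibitor to steady it. Calcium phosphate could form in the liquid within hours and settle on every slab, with each renewal supplying another batch. Rinsing may leave much of it behind, and drying would cake it into a layer.

Subtracting the control would not rescue that comparison. Precipitation consumes the ions the peptide needs, while the deposit covers whatever has grown underneath. Grazing-incidence diffraction would preferentially sample that loose material, and the indenter would sink into it. You would see random apatite and poor hardness in all etched groups, whether or not the peptide works. Cross-sections might reveal a thin aligned layer, but not one starved of ions. Sound enamel shows that the instruments can detect good structure, not that this bath can grow it.

I would therefore treat that outcome as inconclusive, and take two precautions before dropping the design. First, incubate the solution without enamel for 24 hours, following turbidity and filtered calcium, and add background salt or lower the supersaturation if it precipitates. Second, mount the slabs with their treated faces vertical or downward so that sediment cannot collect. I think masking is a substantial risk, though not a certainty. If the groups still match in a stable bath, I would be reasonably comfortable moving on.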